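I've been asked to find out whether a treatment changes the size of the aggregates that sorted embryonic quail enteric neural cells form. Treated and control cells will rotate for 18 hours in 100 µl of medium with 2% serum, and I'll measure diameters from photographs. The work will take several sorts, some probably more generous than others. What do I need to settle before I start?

Above all, I need to fix how many cells go into a tube. I'd be tempted to use everything from a good sort, but at 0.67–1.0 million cells/ml these cells make smaller aggregates, and far more of them. If one group happened to start that dense, I could credit the treatment with a difference I had pipetted in myself.

Diameter hardly changes between 0.17 and 0.5 million cells/ml, so aiming for 0.3 million leaves me room for a slightly wrong count. That works out to 30,000 cells per tube.

I can imagine crowded cells being shared among too many early clusters, or wearing out their medium. Neither explanation is established, and my setup would be the same under both.

What else moves diameter? It rises with time, is a little larger at 150 rpm than at 0–75 rpm, and is larger in NCAM-high than in NCAM-low fractions. So I'll count each sort, dilute it to 0.3 million cells/ml, split that stock between treatment and control, and give both the same speed and the same 18 hours.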